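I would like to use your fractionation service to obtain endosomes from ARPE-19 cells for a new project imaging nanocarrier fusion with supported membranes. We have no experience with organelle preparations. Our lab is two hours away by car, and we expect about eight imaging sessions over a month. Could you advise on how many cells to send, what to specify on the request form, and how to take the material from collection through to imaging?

Ask for the endosomes unfrozen, and book two isolations about two weeks apart, each covering four sessions. Frozen endosomes can form uneven bilayers that still bind particles but no longer support fusion, which would make a good carrier look inactive. At 4 °C they remain usable for up to about two weeks.

Plan on roughly 100 million cells per isolation, or about ten confluent 15 cm dishes, and confirm the number and delivery format with us before expanding them. Live cultures are best.

On the form, write "keep at 4 °C, do not freeze". Specify early or late endosomes (late suits most acid-triggered carriers), marker blots, protein concentration and a detergent-free, amine-free buffer if you plan amine labeling.

Drive the tubes back on wet ice, never dry ice, and refrigerate them. For each session, form bilayers on freshly cleaned glass with PEGylated helper liposomes, check that they look smooth, and check fluidity by photobleaching.

Storage life may differ for your cells and carriers, so run a known fusogenic control on arrival and at every session, and compare carriers with that day's value. If it falls sharply, arrange weekly fresh preparations.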